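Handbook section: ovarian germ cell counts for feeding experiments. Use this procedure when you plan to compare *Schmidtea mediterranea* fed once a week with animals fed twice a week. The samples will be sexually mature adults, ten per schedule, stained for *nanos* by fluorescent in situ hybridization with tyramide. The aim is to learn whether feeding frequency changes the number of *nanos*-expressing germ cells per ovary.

1. Confirm the stage, because it determines the probes. Day-old hatchlings need *piwi-1* alongside *nanos*, since over half of their anteroventral *nanos* cells lack that germ cell and neoblast marker. Adult ovaries have no comparable excess, so one probe suffices here.
2. Stain both feeding groups together to keep detection comparable.
3. Image each ovary completely so that deep cells are included.
4. Code the files to prevent scoring bias.
5. Count every ovarian *nanos* cell, average the two ovaries per animal, and compare the groups without correction.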